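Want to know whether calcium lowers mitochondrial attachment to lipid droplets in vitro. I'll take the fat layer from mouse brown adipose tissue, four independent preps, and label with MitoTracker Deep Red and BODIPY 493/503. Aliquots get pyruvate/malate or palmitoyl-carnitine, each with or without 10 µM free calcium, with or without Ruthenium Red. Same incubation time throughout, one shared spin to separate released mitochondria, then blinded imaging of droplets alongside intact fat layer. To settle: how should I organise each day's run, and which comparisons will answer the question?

Two fuels, two calcium levels and two inhibitor states make eight conditions. Preps will differ in starting attachment, so comparisons belong within a prep, and n is four regardless of how many droplets I image. Labelling before splitting gives every tube the same dye loading. Droplets float quickly, so the stock needs gentle mixing before each aliquot. The shared spin may dislodge some mitochondria, but it acts on all tubes alike, and the intact fat layer shows how much handling removes overall.

Each day I'll run one fresh prep through all eight conditions in randomised tube order, adding Ruthenium Red before calcium and keeping incubation times matched. I'll spin them together, then image coded samples and the intact layer in random order at fixed settings. Mitochondrial coverage of the droplet perimeter gives one mean per condition per prep.

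The main comparison is calcium versus no calcium within each fuel, paired by prep. Next I'll compare that difference with and without Ruthenium Red, then between fuels. Consistently lower coverage with calcium answers yes, and loss of that drop with Ruthenium Red points to a need for mitochondrial calcium uptake.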